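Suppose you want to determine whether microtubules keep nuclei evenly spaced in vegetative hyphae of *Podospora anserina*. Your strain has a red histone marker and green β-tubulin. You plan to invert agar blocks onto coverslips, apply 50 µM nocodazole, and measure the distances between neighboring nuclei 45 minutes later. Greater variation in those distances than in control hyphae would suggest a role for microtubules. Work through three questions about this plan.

**Question 1. If spacing stays normal, can you conclude that microtubules are unnecessary?**

No, because they may still be present. In these hyphae on inverted blocks, bundles stay visible at doses as high as 175 µM. At 350 µM they disappear rapidly, with little remaining. This distinction is based on inspecting images without quantifying them, and the true minimum dose is unknown. Different laboratories also obtain different results, so you must check what happens in your own preparation.

**Question 2. How do you find a suitable dose?**

Titrate the drug while watching the green tubulin, in the very mount you will use for the nuclei. Slow uptake, stable bundles, low affinity and interference from the agar are all only possible explanations, but this test reveals surviving bundles whichever applies.

Begin with a 30 mM stock in DMSO and prepare about 30, 100, 175 and 350 µM. The last contains roughly 1.2% DMSO. Pair each dose with a control containing the same amount of solvent, and confirm that control hyphae retain bundles and behave normally. Watch for precipitate, because full solubility at 350 µM cannot be taken for granted. Photograph hyphae at the surface and deeper in the block, first immediately and then after 15 to 30 minutes.

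**Question 3. Which cells should you measure, and at what concentration?**

Measure only treated cells in which an even green fluorescence has replaced the bundles. Check each one, since the drug may reach some depths better than others, and state how many you left out.

Let the titration settle the concentration. When an ordinary dose clears the bundles, keep it. When clearing varies with depth or time, use a thinner mount or a longer wait. When only 350 µM succeeds, you still do not know whether it harms the cells, so run the spacing experiment at that dose alongside a washout control that tests their recovery.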